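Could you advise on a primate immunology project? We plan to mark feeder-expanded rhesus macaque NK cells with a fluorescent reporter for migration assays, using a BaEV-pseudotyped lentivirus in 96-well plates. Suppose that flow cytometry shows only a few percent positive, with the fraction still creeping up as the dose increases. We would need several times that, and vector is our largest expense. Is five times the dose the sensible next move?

Raising the dose is the usual response, but it can be poor value. In expanded human NK cells, five times more vector yields only about double the transduction. Thickening their medium to 3 centipoise (cP) with methylcellulose yields roughly five to eight times as much with BaEV, without detectable toxicity. It beats most commercial enhancers and gains nothing from them, and it does not raise the maximum with VSV-G. The benefit is not established for macaque cells, so start with a comparison.

1. Make a 3% stock of 56 kDa methylcellulose in IMDM, and find the published percentage for 3 cP.
2. Calculate stock volume as final volume × target percentage / 3, including cells and vector in the final volume.
3. Divide one animal's cells between ordinary and thickened medium at the same non-saturating BaEV dose.
4. Wash after 24 hours, resume expansion, and count viable reporter-positive cells on day nine.

If yield does not improve, verify the viscosity and try neighbouring concentrations, keeping your usual method if none helps. If it improves, confirm in other animals and cut the dose to what your assays need.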